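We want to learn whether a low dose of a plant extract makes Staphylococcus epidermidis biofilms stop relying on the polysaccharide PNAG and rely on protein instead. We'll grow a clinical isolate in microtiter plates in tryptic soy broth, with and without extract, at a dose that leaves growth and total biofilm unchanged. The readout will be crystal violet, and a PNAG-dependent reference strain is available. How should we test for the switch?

The obvious concern is that the extract will leave too little biofilm to measure, but your dose preserves biomass. I'd think harder about the claim that something is no longer needed, because it will rest on a treatment having no effect. A treatment that reacts with a polymer without dividing it can have no effect even when that polymer is essential.

The customary test for PNAG, periodate, has this weakness. It can leave PNAG-dependent S. epidermidis biofilms attached, probably because opening the sugar rings leaves the backbone continuous. If your extract-grown biofilm resisted periodate and dissolved in protease, you could announce a switch when it still needed PNAG. Your reference strain wouldn't warn you, since periodate can clear one PNAG-dependent biofilm and spare another.

Test the dependence directly with dispersin B, which cuts PNAG. For each growth condition, give washed wells either dispersin B at 20 µg/ml for 30 minutes at 30°C, proteinase K at 100 µg/ml for two hours at 37°C, or the matching buffer. Calculate removal as 100 × (1 − treated/control) from blank-corrected absorbances. Not every lab encounters periodate resistance, so include periodate wells once to see whether they agree with dispersin B in your hands. Claim a switch only if the extract abolishes sensitivity to dispersin B while proteinase K removes the biofilm. If both enzymes work, it depends on both materials.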